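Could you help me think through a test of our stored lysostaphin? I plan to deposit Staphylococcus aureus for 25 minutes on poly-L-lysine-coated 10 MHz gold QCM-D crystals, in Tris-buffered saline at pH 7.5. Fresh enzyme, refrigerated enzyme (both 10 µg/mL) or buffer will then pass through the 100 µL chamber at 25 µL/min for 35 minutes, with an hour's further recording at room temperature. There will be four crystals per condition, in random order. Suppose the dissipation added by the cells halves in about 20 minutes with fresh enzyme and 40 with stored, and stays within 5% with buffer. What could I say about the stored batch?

The signal begins with cells held electrostatically on poly-L-lysine. They can remain intact, wash away or lyse, and both of the latter can lower dissipation. Wash-off would have to remove about half the signal to mimic the result, yet buffer under the same flow changes it by no more than 5%. It therefore cannot explain either the decline or the difference between batches. Cells released because their walls have been cut still reflect enzyme action.

The enzyme travels through tubing into the chamber, where it can bind cells, stick to surfaces or leave in the outflow. Both preparations face the same losses at the same nominal concentration. Exchanging one chamber volume takes four minutes, and subtracting a delay of that order gives 16 and 36 minutes, changing the ratio only from 2 to about 2.3. The stored sample reaches halfway just after the 35-minute feed ends. If buffer follows, this could lengthen its time slightly, but washout takes minutes and wall-bound enzyme can keep working. The curves can also be compared directly at 20 minutes, while both are still receiving enzyme.

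Finally, cleaved cells release their contents and may leave wall fragments on the crystal. Dissipation thus follows the breakdown of the layer without being a direct count of cells or bonds cut. Both batches share this readout, so their ranking holds, although the halving time need not be inversely proportional to active enzyme concentration.

The stored batch is still active but has lost lytic performance relative to the fresh enzyme, taking about twice as long to halve the cell-associated dissipation at 10 µg/mL and room temperature. That is roughly half the apparent rate in this assay. Stating that 50% of the active enzyme remains would require a dilution series of fresh enzyme to find the concentration giving the same 40-minute time.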